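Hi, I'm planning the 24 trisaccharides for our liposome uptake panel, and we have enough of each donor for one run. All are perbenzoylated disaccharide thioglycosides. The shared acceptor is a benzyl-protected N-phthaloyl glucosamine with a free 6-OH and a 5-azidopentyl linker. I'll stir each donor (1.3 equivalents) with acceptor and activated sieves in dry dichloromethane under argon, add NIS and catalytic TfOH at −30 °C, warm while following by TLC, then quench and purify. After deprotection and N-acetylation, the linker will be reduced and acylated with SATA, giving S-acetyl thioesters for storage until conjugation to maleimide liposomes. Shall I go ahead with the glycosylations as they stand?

With one run per donor, the first concern is whether the same conditions will give the intended linkage across the panel. Each donor has a participating 2-O-benzoate, which directs 1,2-trans coupling, while the linkage within the disaccharide is already fixed. Orthoesters can form in the cold, but benzoates are less prone to this than acetates, and TfOH with warming normally rearranges them to the glycosides.

The donors will differ in reactivity, and all are disarmed by their esters. A fixed time at −30 °C could therefore leave some unreacted, but warming under TLC control lets each reach its own activation temperature. NIS/TfOH is a standard promoter for such donors, and an accessible primary alcohol is a favourable partner. Dry solvent, sieves and the modest donor excess cover hydrolysis. Differences in yield will not carry into the uptake comparison, because each product is purified before conjugation.

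The acceptor must also survive activation. Its benzyl ethers, phthalimide and alkyl azide all tolerate these conditions. It is an O-glycoside, so there is no competing thioglycoside to activate, and the saturated linker offers no alkene for iodination. The SATA sulfur is introduced much later and never meets NIS.

The remaining question is whether this protecting-group choice creates a dead end. Hydrogenolysis of the benzyl ethers will also reduce the azide, and doing that before N-acetylation would lead to capping of the linker amine. The usual order avoids this: the phthaloyl and benzoyl groups are removed, the glucosamine is N-acetylated, and hydrogenolysis then exposes the hydroxyls and linker amine together. That fits the planned late reduction and requires no change to the building blocks. Adding SATA last also keeps its thioester away from base and its sulfur away from palladium.

The chemistry carries only the ordinary risk of variable yields, and the glycosylations should go ahead as they stand.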